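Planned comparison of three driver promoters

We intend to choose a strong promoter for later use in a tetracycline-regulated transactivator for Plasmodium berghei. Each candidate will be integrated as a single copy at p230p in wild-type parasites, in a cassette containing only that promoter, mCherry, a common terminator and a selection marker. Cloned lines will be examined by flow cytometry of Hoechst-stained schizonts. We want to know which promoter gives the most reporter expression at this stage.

Fluorescence will be attributed directly to the promoters. Attribution goes wrong when a domain is tested as a Tet repressor (TetR) fusion, because TetR alone can give comparable signal in P. berghei schizonts. These lines contain neither TetR nor tet operators, so that contribution is absent. We will gate schizonts on Hoechst, collect 10,000 events per sample and subtract mean wild-type fluorescence from each line's mean. We will compare the corrected means across three independent experiments and select the promoter with the highest output.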